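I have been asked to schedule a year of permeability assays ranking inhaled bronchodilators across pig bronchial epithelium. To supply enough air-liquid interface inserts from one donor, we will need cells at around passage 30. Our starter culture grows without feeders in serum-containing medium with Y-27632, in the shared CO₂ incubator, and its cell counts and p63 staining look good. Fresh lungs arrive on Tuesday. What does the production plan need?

I should expand the new cells at 2% O₂ from isolation, then differentiate them at ambient oxygen with Y-27632 still present. Ranking drugs requires an intact barrier. Cells carried to passage 30 in the shared incubator would look just as healthy, yet almost always detach within about two weeks of airlift, and lowering oxygen then would not save them. Good counts and p63 therefore settle nothing. Since the evidence comes from one laboratory, I will bank cells periodically and follow resistance in late-passage pilot inserts for three weeks before booking assays.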